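A spectroscopist would naturally trust a neural network that accurately estimates dyes in simulated mixtures. Yet it can fail on real ones, probably by relying on spectral details that real mixing doesn't preserve. Both training and test data were made by adding up pure-dye measurements.

Similarly, feed mill invoices and farmer interviews can give matching undercounts of herds fed antimicrobials, because both omit products bought directly from veterinarians. In each case, the check has the same gap as the thing being checked.

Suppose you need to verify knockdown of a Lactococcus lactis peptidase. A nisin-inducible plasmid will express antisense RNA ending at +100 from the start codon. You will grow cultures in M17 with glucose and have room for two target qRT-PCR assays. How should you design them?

Short stretches will represent a whole transcript, and assays chosen on one assumption go wrong together. Two downstream amplicons would both assume complete decay, much as the simulations assume perfect addition. Loss at the binding site would go uncounted, like the veterinary sales, and silencing would seem to have failed.

Staphylococcal antisense can deplete that site while sparing the rest, possibly through local cleavage. Laboratories report mixed results, so test the possibility in Lactococcus:

1. Straddle the boundary with the primary pair, at about +10 to +30 and +160 to +200. The antisense and plasmid lack the second site.
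2. Confirm that chromosome-free plasmid gives no meaningful product.
3. Place the other amplicon around +250 to +370.
4. Compare induced with uninduced cultures for each amplicon separately. If only the first falls, record a local loss.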